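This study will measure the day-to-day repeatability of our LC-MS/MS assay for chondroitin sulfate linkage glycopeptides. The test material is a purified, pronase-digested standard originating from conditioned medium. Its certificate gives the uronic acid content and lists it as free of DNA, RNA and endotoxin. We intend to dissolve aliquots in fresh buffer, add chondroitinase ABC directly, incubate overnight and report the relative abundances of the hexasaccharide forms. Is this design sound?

Chondroitinase ABC normally trims a chain to a six-sugar remnant on its peptide, so hexasaccharides represent the sample well when digestion runs to completion. That can fail in material enriched from conditioned medium by anion exchange. Nucleic acids co-purify with the chains and can inhibit the lyase, and in preparations from a rat insulinoma line, octasaccharides can predominate even after a night of digestion. Such material calls for nuclease treatment, heat inactivation and washing before the lyase.

Our standard is certified free of DNA and RNA, so a nuclease would have nothing to remove. The cleanup would add about three hours and could lose short chains on the filter. The work will therefore follow the usual course.

1. On each assay day, we will dissolve equal aliquots of the standard in fresh digestion buffer and prepare a buffer blank alongside them.

2. We will add chondroitinase ABC directly and incubate overnight at 37 °C, holding the enzyme lot, dose and incubation time constant.

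3. We will acquire all LC-MS/MS runs with the same gradient, injection amount and fragmentation settings.

4. We will match theoretical glycopeptide masses within 15 ppm, allowing for sulfated and sialylated forms. The list will span six to fourteen sugars, since some longer remnants can survive in clean material and listing them takes no bench work.

5. We will verify the assignments manually from their fragment spectra, integrate the peaks, and record the summed intensity for each remnant size.

6. We will express each hexasaccharide form as a fraction of the total hexasaccharide signal. Repeatability will be reported as the standard deviation of that fraction across days, divided by its mean.

The design is sound for this material. We will proceed without nuclease and center the analysis on hexasaccharides.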